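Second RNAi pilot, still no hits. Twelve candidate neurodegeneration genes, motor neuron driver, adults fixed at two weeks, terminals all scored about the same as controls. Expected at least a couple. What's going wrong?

My best bet is that two weeks is too early, with weak knockdown a close second. Twelve true negatives are possible, but you can't conclude that until a positive control shows the assay can detect degeneration.

1. The flies may be too young. Many degenerative phenotypes only appear at four weeks or later at 25°C. Shift adults to 29°C, which speeds ageing and strengthens Gal4 activity, and score at about days 21 and 30 against controls kept the same way.

2. The knockdown may be weak. Some motor neuron drivers fade in adults, so cross yours to UAS-mCD8-GFP and look at the neurons you score, at the age you score them. Try OK371 or D42 if expression is poor. Add UAS-Dicer-2 for long hairpins such as the VDRC GD and KK lines, though short hairpins don't need it.

3. The scoring may be too coarse. Terminals can keep their outline after losing synapses, and on the flight muscles they can even grow, so looking only for shortening can miss hits. If you scored shape alone, identify boutons by HRP and count the percentage retaining Synapsin and postsynaptic dPak, blind, in about ten animals per genotype. Measure fragmentation and neurite length too, allowing for a change in either direction, and add a flight or climbing test.

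4. The manipulation may not match the disease. Knockdown won't mimic a toxic gain of function, which needs expression of the mutant protein, and genes acting in glia or muscle need repo-Gal4 or Mef2-Gal4.

Before repeating all twelve, run the GFP cross, your three strongest candidates and a positive control such as UAS-driven human TDP-43 at 29°C, alongside a control hairpin from the same library. Rear them at 18°C with tub-Gal80ts if the positive control dies before adulthood. Faint GFP points to the driver. Good GFP with a normal-looking positive control points to scoring or timing. If the positive control degenerates and the candidates don't, check knockdown by antibody staining, or by qPCR with a ubiquitous driver, since whole-fly RNA hides a motor neuron knockdown.

If the hairpins prove weak, move to independent lines, classical mutants or tissue-specific CRISPR.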